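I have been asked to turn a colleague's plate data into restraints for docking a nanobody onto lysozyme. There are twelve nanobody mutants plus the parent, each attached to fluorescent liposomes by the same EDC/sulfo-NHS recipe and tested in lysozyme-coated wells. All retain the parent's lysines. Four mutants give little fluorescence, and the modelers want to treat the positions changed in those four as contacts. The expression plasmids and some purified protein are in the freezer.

The usual move is to call each dim mutant a lost contact, but that assumes all thirteen proteins ended up on the liposomes in the same way. Conserved lysines don't guarantee this. Other substitutions probably alter lysine reactivity or how the protein meets the charged membrane, so less attaches or the binding loops face inward. I could be forcing the model to satisfy contacts that don't exist.

First I'll examine the old conjugates by comparing size and zeta potential with uncoupled liposomes, measuring bound protein, and testing capture with a polyclonal antibody. Poor capture would suggest low loading. Good capture would leave both misorientation and true loss open.

What matters most is remeasuring with every protein held at the same point.

1. I'll add an identical C-terminal Avi-tag, away from the binding loops, to the parent and all mutants.
2. I'll incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours, then remove free biotin thoroughly.
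3. I'll boil and cool a sample, add threefold excess neutravidin, and look for a nearly complete SDS-PAGE shift.
4. I'll prepare and purify one batch of neutravidin liposomes and preincubate a portion with each protein.
5. I'll titrate from around 1–4 nM protein at 1 µM total lipid. Excess can depress the signal, so I'll compare equal molar loadings at or below the peak.
6. I'll run each protein on blocker-only wells, because mutations can change stickiness too.

If retagging is impossible, two to five equivalents of NHS-biotin is a fallback, though it is still random, gives weak signals and needs confirmation with uncoupled protein.

The evidence for this artifact comes from one protein family, so my four mutants may really be impaired. Since even oriented liposomes report avidity, I'll check persistent losses by BLI with free nanobody, and check folding, before handing over any restraints.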